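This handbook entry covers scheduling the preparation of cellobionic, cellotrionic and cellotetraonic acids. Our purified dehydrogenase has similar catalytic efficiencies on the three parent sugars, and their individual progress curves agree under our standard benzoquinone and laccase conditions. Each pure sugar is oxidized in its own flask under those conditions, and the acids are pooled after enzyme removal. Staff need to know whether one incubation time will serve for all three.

1. Give all three flasks the same incubation time, read from the existing progress curves, because those curves describe exactly these reactions.
2. Proceed without a competition experiment. Unexpected preferences for longer chains can arise when several sugars share the enzyme, but here each flask contains one substrate.
3. Keep the standard sugar, acceptor and enzyme concentrations, since the timing depends on them.
4. Confirm completion as usual, then remove the enzymes and pool. The chain lengths meet only after catalysis has ended, so they never compete.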